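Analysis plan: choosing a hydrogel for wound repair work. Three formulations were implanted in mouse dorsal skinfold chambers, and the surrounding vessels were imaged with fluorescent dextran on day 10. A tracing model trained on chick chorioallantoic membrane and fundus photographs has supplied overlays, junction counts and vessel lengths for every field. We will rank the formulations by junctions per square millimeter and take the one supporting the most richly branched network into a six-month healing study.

The ranking will wait until the tracing of the widest vessels has been checked. On these unfamiliar images, the model can draw one thick vessel as a mesh and mark a single fork repeatedly. Short false links add many junctions but little length, so counts can reach about ten times a manual count despite accurate lengths and convincing overlays. A gel that merely dilates vessels could therefore win.

1. We will specify which vessels count, including whether capillaries do, and compare both methods on that basis.
2. Pilot images will span all formulations and vessel widths. In each, we will select regions containing the widest vessels and one fine-vessel region. A single rater will mark junctions and trace length before seeing any overlay.
3. The rater will then follow each wide vessel on the magnified overlay. This is the decisive check. There should be one centerline, with junctions only where branches leave. Loops, parallel tracks and cross-links inside the lumen are false.
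4. Each real fork will be checked for extra markers. We will next search for traced artifacts, then missed branches.
5. False junctions within vessels, duplicates, artifacts and misses will be tallied separately by formulation.
6. For identical regions, we will calculate automated/manual and plot manual minus automated against their mean, separately for counts and length. A downward trend means the excess grows with the measurement, ruling out subtraction of a constant.

Automated counts may determine the ranking if false junctions are uncommon and the ratio is stable across formulations. Otherwise, we will count manually, allowing roughly twelve minutes per image, retrain the model, or rank on length after validating it. Merging markers or filtering junctions within wide vessels is untested and would need checking on fresh images.

Evidence for this error is limited, and differing treatment of capillaries may explain some of the gap. Tenfold will not be used as a correction factor.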